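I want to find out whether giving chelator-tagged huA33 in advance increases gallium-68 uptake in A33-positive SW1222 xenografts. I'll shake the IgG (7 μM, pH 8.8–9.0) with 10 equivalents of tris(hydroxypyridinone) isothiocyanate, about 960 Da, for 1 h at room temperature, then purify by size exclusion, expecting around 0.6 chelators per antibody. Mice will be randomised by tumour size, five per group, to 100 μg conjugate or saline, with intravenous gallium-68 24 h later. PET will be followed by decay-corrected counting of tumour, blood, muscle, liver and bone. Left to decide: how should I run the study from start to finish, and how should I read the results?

Higher tumour uptake after conjugate than after saline would mean that pretreatment increases gallium-68 delivery.

Could tagging spoil antigen binding? At 0.6 small chelators per IgG, spread over dozens of lysines, most tagged molecules carry just one, usually far from either binding site. These mild conditions should leave recognition essentially intact.

Proceed as planned. Purify into metal-free buffer, confirm concentration and chelator loading, randomise, and inject conjugate or saline. After 24 h, give equal gallium-68 activities, subtracting syringe residues. Image at a fixed time, such as 1 h, then cull on a matched schedule. Weigh and count tissues against a dose standard, correct for decay, and calculate percentage injected dose per gram. Compare tumour means by Welch's t-test, reporting the difference and its confidence interval.

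Higher tumour values with improved tumour-to-blood and tumour-to-muscle ratios support capture in the tumour. Raised blood and liver values suggest capture by circulating antibody, and lower bone values suggest less free gallium. Similar tumour values mean no detectable gain on this schedule. The comparison with saline answers the question.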